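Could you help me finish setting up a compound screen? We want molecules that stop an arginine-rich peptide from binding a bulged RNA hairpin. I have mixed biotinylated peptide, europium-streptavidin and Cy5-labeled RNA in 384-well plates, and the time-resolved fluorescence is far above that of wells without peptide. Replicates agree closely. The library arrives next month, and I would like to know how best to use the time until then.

First find out whether your signal disappears when specific binding is prevented. Streptavidin detection can give a bright, largely nonspecific signal that real inhibitors barely reduce, and omitting peptide cannot reveal this.

1. Calculate R = emission at 665 nm / emission at 615 nm.
2. Substitute labeled bulge-deleted RNA and, separately, tagged arginine-substituted peptide. Each should bring R toward the no-peptide background.
3. Add an excess of each unlabeled wild-type partner. These should compete, while unlabeled mutants should not.
4. If the tests fail, repeat them with N-terminally FLAG-tagged peptide, europium anti-FLAG and a short 5′-Cy5 hairpin. Accept a dimmer signal if it is displaceable. Moving biotin onto the RNA may leave the problem intact.
5. Once a format passes, cross-titrate the partners around 50 nM, then titrate the detection reagent separately.
6. Require Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| above 0.5, using uninhibited and competitor-treated wells.

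The evidence against streptavidin comes from Tat-TAR in one buffer, so keep your reagents if they pass.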